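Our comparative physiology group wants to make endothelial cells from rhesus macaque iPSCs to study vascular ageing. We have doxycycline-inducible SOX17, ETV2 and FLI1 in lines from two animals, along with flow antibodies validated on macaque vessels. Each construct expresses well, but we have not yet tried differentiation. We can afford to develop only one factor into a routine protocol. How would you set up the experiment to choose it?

Most people would seed once, induce in one medium and pick the day 5 winner. That can discard a good factor. With human cells, sparse replating can move SOX17 from a few percent VE-cadherin-positive to almost half without added growth factors. Changing LaSR basal to plain DMEM/F12 can move unpassaged ETV2 cultures from a minority converted to nearly all. Give the first two steps priority.

1. Induce every factor for three days in LaSR basal, mTeSR and plain DMEM/F12, with identical prior maintenance and added growth factors. Start at about 10% confluence, with near-confluent wells for comparison.
2. Within each medium, passage one set on day 2 using Accutase. Seed about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline. Try densities on either side, record the fraction transferred, and retain unpassaged and uninduced wells.
3. Measure VE-cadherin, CD34 and CD31 separately on day 5, since they can disagree.
4. In replated cells, compare three, four and five days of induction, expecting a smaller gain. Titrate doxycycline, including 500 ng/mL and above.
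5. If CD31 lags, try 25 ng/mL FGF2 from day 2. With SOX17 it mainly raises that marker, and it is not known to replace passaging.
6. Compare maintenance media, including E8 and TeSR if your lines tolerate them.
7. Rank by purity and by yield per starting cell: (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). Use 1 as the replated fraction for unpassaged wells.
8. Confirm in the second animal's line, checking acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

These settings derive mainly from SOX17 in one human line, and why replating helps is unresolved. Your controls will show what transfers to macaques. Set aside an expressed factor only if it stays low across media, densities and induction lengths.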